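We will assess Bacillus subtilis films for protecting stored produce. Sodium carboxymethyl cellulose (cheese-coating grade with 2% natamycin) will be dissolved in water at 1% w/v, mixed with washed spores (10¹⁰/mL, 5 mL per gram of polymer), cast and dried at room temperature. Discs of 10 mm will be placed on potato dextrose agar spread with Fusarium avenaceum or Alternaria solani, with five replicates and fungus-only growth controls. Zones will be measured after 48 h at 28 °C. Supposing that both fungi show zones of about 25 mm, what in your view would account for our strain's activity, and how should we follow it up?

This grade of carboxymethyl cellulose contains 2% natamycin, an antifungal active against both Fusarium and Alternaria. A disc weighing a few milligrams would carry roughly 50 to 100 µg, while a few micrograms per millilitre typically inhibit such moulds. That is enough to give zones of around 25 mm without any bacteria. The cellulose polymer itself is essentially inert, and its swelling could hardly clear fungus so far beyond the disc, but natamycin will diffuse out as soon as the film wets, while the spores have yet to germinate.

The zones therefore cannot be credited to your strain. It may contribute, but fungus-only controls cannot separate its activity from that of the preservative.

Recast the films in natamycin-free polymer, with and without spores, and test them beside spore-free discs of the present grade. Similar zones around the latter would show that natamycin suffices to explain the result. Pursue lipopeptides or other bacterial mechanisms, and trials on produce, only if the natamycin-free spore films outperform their matching blanks.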